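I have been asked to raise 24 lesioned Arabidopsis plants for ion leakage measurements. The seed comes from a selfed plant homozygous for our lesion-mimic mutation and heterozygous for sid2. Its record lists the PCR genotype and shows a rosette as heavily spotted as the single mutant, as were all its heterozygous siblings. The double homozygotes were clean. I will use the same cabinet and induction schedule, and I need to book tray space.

The heterozygotes were fully spotted under the conditions I will use. A normally recessive allele can suppress lesions with one copy, as sid2 does in atips1, leaving only a quarter of a selfed family lesioned. That requires clean heterozygotes, so it does not apply here, and I can use the ordinary recessive expectation of p = 0.75. Forty plants should give 30 with lesions, and the lower bound, Np − 2√(Np(1−p)), is just above 24. I will book 40 positions and sow a little extra to cover germination.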